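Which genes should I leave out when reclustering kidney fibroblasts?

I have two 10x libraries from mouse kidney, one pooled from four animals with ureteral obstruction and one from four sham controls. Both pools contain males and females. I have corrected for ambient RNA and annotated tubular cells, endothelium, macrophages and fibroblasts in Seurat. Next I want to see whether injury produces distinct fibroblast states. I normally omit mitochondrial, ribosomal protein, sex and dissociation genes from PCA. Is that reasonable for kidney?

Add Cmss1, Cdk8, Gm42418 and Malat1 to your list, and use your other cell types to find further exclusions before you subset. Cmss1 and Cdk8 look like ordinary protein-coding genes, but they can be elevated throughout one mouse library, even after ambient correction. Because each of your conditions is one library, the resulting split would look like an injury state.

1. Confirm that all four symbols match your annotation.

2. Compare the two libraries separately in tubular cells, endothelium, macrophages and fibroblasts. Flag genes that move the same way in every comparison, starting with an absolute log2 fold change above 1. This is the step that catches what a fixed list misses.

3. Read through the hits. A handful of unrelated genes suggests an artifact, whereas a coordinated program, such as an interferon response, could reflect injury and should stay.

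4. Put the suspects in `flagged` and your existing list in `exclude`. Run this on the fibroblasts before scaling and PCA, which leaves the counts intact:

```r
exclude <- c(exclude, flagged, "Cmss1", "Cdk8", "Gm42418", "Malat1")
fib <- FindVariableFeatures(fib, nfeatures = 3000)
VariableFeatures(fib) <- head(setdiff(VariableFeatures(fib), exclude), 2000)
```

5. Also cluster without the exclusions, and compare loadings, markers and each cluster's library makeup. A real state should survive with sensible markers. Distrust the excluded genes in differential expression tables too.

6. Assign sex from Xist and Y-linked counts, and check that condition-specific clusters include both sexes. A cluster from one sex in one library, with stress markers such as Cdkn1a and Fkbp5 that recur in another cell type, may reflect one mouse or its handling. Consider removing it, and report any removal.

The evidence for these genes is observational, so let step 2 tell you whether your data are affected. Omitting them from PCA costs little unless you study them. Only replicate libraries can firmly distinguish injury from batch.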